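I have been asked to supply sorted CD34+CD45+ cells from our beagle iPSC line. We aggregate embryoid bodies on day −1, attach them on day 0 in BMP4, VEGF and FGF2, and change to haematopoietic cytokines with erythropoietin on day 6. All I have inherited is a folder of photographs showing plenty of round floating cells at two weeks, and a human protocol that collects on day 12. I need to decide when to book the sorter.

In this canine system, CD34+CD45+ cells appear around days 6–7, as the first round cells detach, and they can be gone by day 9. They are already emerging when the haematopoietic cytokines go in, so I should not wait for that medium to work. Day 12 would be about five days late, and the crowded wells in those photographs probably held mostly erythroid cells.

I will book day 7, counted from attachment, with day 6 as my fallback. That timing rests on one protocol and apparently one line, so I will first stain our cells daily on days 5–9, keeping floating and adherent fractions apart. For each, my yield will be viable cells per well multiplied by the double-positive fraction.

I will save the floating cells at the day 6 feed. Unless the pilot argues against it, I will pool them with the gently dissociated layer as a precaution and sort live, single, double-positive cells. If numbers are low, I will plate more wells. My label will say "primitive-like progenitors", because these markers cannot establish definitive stem cell identity.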